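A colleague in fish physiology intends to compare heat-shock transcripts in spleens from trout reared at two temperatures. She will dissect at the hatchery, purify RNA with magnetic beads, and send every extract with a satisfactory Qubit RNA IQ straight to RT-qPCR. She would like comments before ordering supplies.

The plan trusts IQ before it has caught a bad spleen extract. That score can pass severely degraded RNA from neonatal pig islets, although whether it does so in trout is unknown. If it does, damage could be misread as reduced expression. She should set IQ beside the Bioanalyzer integrity number and equal-input raw reference Ct for her finest and poorest extracts. Degraded ones are essential, since intact RNA cannot test detection. Unless IQ picks out all the failures, electrophoresis should determine which samples proceed.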